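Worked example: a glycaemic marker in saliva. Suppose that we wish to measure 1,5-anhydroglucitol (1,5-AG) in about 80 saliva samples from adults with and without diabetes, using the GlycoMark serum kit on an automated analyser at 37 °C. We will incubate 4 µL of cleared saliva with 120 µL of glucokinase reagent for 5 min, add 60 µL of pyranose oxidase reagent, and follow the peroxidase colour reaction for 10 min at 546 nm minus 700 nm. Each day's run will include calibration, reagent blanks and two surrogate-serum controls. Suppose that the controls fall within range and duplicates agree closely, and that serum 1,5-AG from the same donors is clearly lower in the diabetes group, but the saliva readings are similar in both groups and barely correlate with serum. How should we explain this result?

The kit does not recognise 1,5-AG specifically. Pyranose oxidase oxidises several sugars, including glucose, galactose and xylose, and the colour reports the hydrogen peroxide made from all of them. The first step removes glucose by phosphorylating it, but leaves sugars such as galactose largely untouched. This works in serum because 1,5-AG, at roughly 100 µM in healthy adults, normally far exceeds the remaining substrates.

Could those other sugars dominate in saliva? They would need to give a signal comparable to or greater than that of 1,5-AG, and this is quite realistic. Saliva contains much less 1,5-AG than serum, while oral bacterial enzymes release galactose from mucins, and food can add more. Clearing the sample removes none of these dissolved sugars. Serum-like controls do not test for this interference, and duplicates simply reproduce it.

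The most likely explanation is therefore that the saliva readings mainly reflect other sugars, with galactose the leading candidate. Their variation would obscure both the group difference and the correlation with serum. We cannot conclude that salivary 1,5-AG is unrelated to diabetes.

To confirm this, we should measure 1,5-AG and galactose in a subset by a mass spectrometry method that separates the sugar isomers, and run galactose through the kit at the concentrations found. If interference is confirmed, we need either mass spectrometry or a validated step that removes the interfering sugars.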